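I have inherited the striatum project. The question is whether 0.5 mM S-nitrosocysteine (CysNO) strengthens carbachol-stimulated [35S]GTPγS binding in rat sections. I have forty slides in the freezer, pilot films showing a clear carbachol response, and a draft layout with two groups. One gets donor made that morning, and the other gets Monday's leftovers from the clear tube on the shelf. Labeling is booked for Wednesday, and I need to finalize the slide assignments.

What would Monday's tube actually control for? It will have lost its CysNO, but whatever formed in its place goes onto my tissue. Two days of light and air can leave a solution that almost eliminates agonist responses. Against that baseline, fresh donor would look like a huge enhancer even if it did nothing.

So I need four groups: untreated, pH-matched vehicle, fresh and aged. Each needs its own basal slides, since fresh donor can raise basal binding. I will subtract basal from agonist binding within each group and express that as a percentage of the untreated difference.

I will also stimulate P2Y12 and adenosine A1 receptors. Fresh donor barely touches A1, so losing that response along with the others would point to nonspecific interference and rule out the leftovers as a control. The aging effect is only qualitatively described, which is another reason to check this particular tube.

My case for specificity will rest on whether 1 mM glutathione during labeling removes the fresh effect, and whether newly made S-nitrosoglutathione reproduces it.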